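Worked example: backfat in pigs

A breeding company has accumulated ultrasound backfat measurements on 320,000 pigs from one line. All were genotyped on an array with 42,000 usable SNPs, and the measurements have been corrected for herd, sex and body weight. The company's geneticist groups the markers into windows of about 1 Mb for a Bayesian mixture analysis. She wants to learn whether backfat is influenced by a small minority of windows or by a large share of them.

Begin by comparing the number of markers with the number of records. Where markers are in vast excess, a common-variance model can assign effects to almost all windows, probably because spare markers absorb residual noise. Such data call for estimating the proportion on an evenly thinned panel and carrying it into the dense analysis as a constant.

This line supplies between seven and eight records for every marker. There is no excess to remove, so the geneticist should estimate the proportion, P, directly from the complete array.

She assigns P a uniform prior and samples it in each iteration from Beta(1 + w, 1 + W − w), where w of the W windows are currently included. She uses one variance for all SNP effects. Separate variances would let an included window with negligible effects mimic an excluded one, leaving P poorly determined. After confirming that chains from widely separated starts have mixed and converged, she reports the posterior mean and credible interval as her estimate of the share of windows influencing backfat.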